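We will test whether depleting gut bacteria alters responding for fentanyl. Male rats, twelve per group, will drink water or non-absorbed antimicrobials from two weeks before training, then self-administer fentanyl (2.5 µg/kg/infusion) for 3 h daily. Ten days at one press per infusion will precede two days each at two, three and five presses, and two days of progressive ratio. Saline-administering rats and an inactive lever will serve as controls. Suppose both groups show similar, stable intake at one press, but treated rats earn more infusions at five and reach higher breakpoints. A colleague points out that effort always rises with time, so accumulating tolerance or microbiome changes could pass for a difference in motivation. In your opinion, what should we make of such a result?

Let's put the timescales side by side. When the ratio first rises, we have had about 24 days of antimicrobials and ten days of fentanyl. Bacterial depletion mostly happens within the first week or so, so a large new shift during the eight test days is unlikely. Continued change would also still be an effect of our treatment.

Tolerance could keep developing, but both groups share the same schedule and similar prior intake. To mislead us, it would have to remain indistinguishable through ten sessions, then diverge substantially in the next five to eight. Could a ceiling have hidden it? At one press, each infusion costs roughly a second of effort, so rats needing more drug could easily have taken more across three hours. Their similar, stable intake argues against that explanation.

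We can also check whether they simply became more active, which should show up on the inactive lever and in the saline groups.

Provided those controls show no matching increase, we should read the result as greater motivation to work for fentanyl at this dose after antimicrobial treatment, with low-effort intake unchanged. The fixed order leaves your colleague's explanation possible but unlikely. A brief return to one press would test it directly, but the interpretation is reasonable as it stands.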